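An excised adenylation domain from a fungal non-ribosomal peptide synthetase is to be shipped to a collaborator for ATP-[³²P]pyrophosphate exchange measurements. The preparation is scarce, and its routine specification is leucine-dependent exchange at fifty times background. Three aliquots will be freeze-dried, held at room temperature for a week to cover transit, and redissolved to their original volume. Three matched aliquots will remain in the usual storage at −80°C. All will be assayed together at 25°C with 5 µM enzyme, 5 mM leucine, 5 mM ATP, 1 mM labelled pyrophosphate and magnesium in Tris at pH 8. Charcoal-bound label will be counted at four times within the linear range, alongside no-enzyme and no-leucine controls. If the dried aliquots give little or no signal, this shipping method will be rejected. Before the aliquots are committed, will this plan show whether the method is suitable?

A weak signal from the dried aliquots would condemn the shipping method only if the enzyme was active beforehand and the assay worked on the day. A routine specification of fifty times background cannot guarantee either for this particular run, but the matched frozen aliquots test both. If they perform normally and the dried ones fail in the same reagents, the treatment is responsible. If both sets fail, I would call the run uninformative.

Could a strong signal hide serious damage? Exchange eventually approaches isotopic equilibrium, and with 5 µM enzyme a single late measurement could make a half-dead sample look intact. Here there are four times within the linear range, so I can compare slopes, which should track the amount of active enzyme. Label sticking to the charcoal will show in the no-enzyme control, and exchange unrelated to the added amino acid will show without leucine. With so much room above background, three aliquots per treatment should reveal any loss large enough to trouble the collaborator, although they may miss a small one.

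Redissolving to the original volume restores the concentrations of nonvolatile buffer components, so the dried samples will not carry extra salt into the assay. Some protein might stay on the tube or fail to dissolve, but the collaborator would suffer that loss too, and it belongs in the result. For the same reason, I do not need to know whether any damage comes from drying, storage or rehydration. Separating those steps would consume scarce enzyme without changing the verdict on this method.

The week at room temperature is a reasonable stand-in for ordinary transit, though it would not cover a parcel left somewhere very hot. The readout is also the very activity the collaborator needs. I cannot predict whether this domain will survive drying, but I am confident that the comparison will tell me, and that little or no signal beside active frozen controls would justify rejection. I would commit the six aliquots as planned.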